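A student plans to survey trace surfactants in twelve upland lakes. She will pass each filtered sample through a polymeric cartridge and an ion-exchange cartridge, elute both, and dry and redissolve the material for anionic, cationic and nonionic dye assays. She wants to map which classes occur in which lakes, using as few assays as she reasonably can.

**Why should she hesitate to merge the eluates?**

With C18 and carbon cartridges, merging before drying lowers all three readings in water from at least one estuary, and cationics sometimes drop below detection. Her sorbents and lakes are different, so this is grounds for checking her own system. A similar loss would put false absences on her map.

**What should she do instead?**

She should dry each eluate separately, redissolve it in about 4 mL of water, and assay both extracts for anionics (1.1 mL), cationics (1.1 mL) and nonionics (1.5 mL). She then subtracts each cartridge's blank and adds the results by class. Where anionics occur, the cationic total is a floor, since masking remains possible.

**When could she halve the assays?**

She needs two identical sets of replicates and procedural blanks, one pooled before drying and one kept apart, with all extracts redissolved in equal volumes. Detectable, agreeing blank-corrected results for all three classes would justify pooling for that water and concentration range. For every lake without that agreement, she keeps the eluates separate.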